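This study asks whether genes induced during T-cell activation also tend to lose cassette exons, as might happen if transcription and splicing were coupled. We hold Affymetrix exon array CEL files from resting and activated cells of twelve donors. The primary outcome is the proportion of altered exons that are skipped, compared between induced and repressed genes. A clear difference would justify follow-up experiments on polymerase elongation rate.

Exon and gene signals will both be summarized with RMA, because mismatched summaries could manufacture our predicted result. IterPLIER inflates gene changes relative to PLIER exon changes, producing apparent skipping in induced genes and apparent inclusion in repressed genes without any coupling. We will calculate the splicing index as log2 exon change minus log2 gene change. Before assessing the outcome, we will correlate this index with gene change across all retained exons, expecting a value near zero. A broad negative trend will be treated as a suspected artifact, and any claim of coupling will require RT-PCR confirmation.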